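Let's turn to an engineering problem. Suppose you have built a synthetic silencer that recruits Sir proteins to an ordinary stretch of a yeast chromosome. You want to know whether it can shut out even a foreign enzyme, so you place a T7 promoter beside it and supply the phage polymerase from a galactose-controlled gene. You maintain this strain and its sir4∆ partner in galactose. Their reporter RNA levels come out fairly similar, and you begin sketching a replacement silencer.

Before you redesign anything, ask how long that polymerase has been trying to get in. It has had generations. At the natural silent locus HMR, a barrier worth a hundredfold or more shortly after induction can look like only two- or threefold under constant exposure. Perhaps the enzyme exploits brief openings, although that explanation is unproven. Your experiment could therefore give much the same answer for an excellent silencer and a poor one.

So give the challenge a starting time. Take fresh cells that have been kept off galactose and grow them in 2% raffinose to mid-log phase. Save some, add galactose to 2%, and harvest after half an hour, then at one, two, four and eight hours. Normalize reporter RNA to a control transcript, and divide the mutant value by the SIR+ value at each point.

Judge your design early, once the mutant is transcribing strongly. Two hours is a reasonable guess, but it comes from one locus, so let your own curves decide. Whenever you state the repression, state the time too.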